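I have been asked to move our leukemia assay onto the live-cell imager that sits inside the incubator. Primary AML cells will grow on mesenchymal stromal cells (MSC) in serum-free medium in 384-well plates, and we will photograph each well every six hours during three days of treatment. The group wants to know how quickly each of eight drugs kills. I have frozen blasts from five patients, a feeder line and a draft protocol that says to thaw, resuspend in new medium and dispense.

My curves depend on the software separating cells in every frame, so the feeder must stay flat. The draft puts that at risk. Primary blasts added in fresh serum-free medium can open holes in the stroma within a day, and these can progress to dense mixed clumps. Cells disappearing into clumps could look like killing over time. The most useful change is to suspend the blasts in medium that MSC have already conditioned, and I will do that for every patient.

About six days before the thaw, I will seed extra MSC dishes in growth medium. With three days to go, at around 70% confluence, I will rinse them with PBS and put on our serum-free screening medium.

On the eve of the thaw, I will seed washed MSC into the plates in 30 µL of fresh screening medium, so no exchange is needed.

Next morning I will collect the medium from the dishes, centrifuge out floating MSC and use the supernatant straight away, undiluted. The suspension density is the desired blasts per well divided by 15 µL. Gently adding 15 µL on top of the existing 30 µL gives one third conditioned medium. These volumes are untested, so I must first titrate both cell types for a continuous layer and separable nuclei.

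After 24 hours I will inspect for holes and clumps, add drugs in minimal volume and film for 72 hours. At the end I will inspect again and check vehicle wells for low MSC counts and scattered replicates. Stroma-only wells cannot reveal this problem. Strong detachment means a repeat.

The mechanism is unknown, and the support is limited to one feeder line. I will therefore run several samples in both media. Where both layers survive, final viability and potency should agree as well as independent repeats do. I will compare early frames too, since conditioned medium may slightly lower viability on day one.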